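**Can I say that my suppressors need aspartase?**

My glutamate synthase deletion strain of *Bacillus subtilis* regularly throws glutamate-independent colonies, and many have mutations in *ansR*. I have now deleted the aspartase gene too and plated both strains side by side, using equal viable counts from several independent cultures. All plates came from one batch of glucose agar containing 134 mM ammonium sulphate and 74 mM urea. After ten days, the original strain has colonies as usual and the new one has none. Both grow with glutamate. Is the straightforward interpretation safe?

**Best answer**

Yes. Under these conditions, your suppressors depend on aspartase.

The time to distrust a blank selection plate is when it contains only the ordinary amount of substrate. An enzyme pressed into a new job often needs several times more than the native pathway does, so mutants can be present without ever forming colonies. Your agar already supplies 268 mM ammonium plus urea, and the same batch yields suppressors when aspartase is available. A shortage of substrate therefore does not explain the difference, and you have no need for another round of medium adjustment.

Finish as you would for any knockout. Confirm the deletion, put the aspartase gene back under its normal regulation, and check that suppressors return. That guards against effects on neighbouring genes or a stray mutation picked up during construction.

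In the write-up, give the medium, the number of cells plated and the incubation time, and state that recovery of suppressors required aspartase in that setting. This fits your *ansR* mutations, since losing that repressor raises aspartase expression.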